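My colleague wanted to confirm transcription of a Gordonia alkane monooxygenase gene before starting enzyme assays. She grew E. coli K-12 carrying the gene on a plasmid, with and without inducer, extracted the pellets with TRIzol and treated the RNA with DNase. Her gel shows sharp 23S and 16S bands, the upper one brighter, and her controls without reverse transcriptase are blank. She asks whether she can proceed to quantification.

Extraction would need rethinking if the cells themselves were Gordonia or Rhodococcus. Those have a mycolic acid envelope, and intact RNA is best obtained with 40 mg/mL lysozyme for an hour at 37 °C, without detergent, followed by a silica column. Here only the gene comes from Gordonia. The host is E. coli, which has no mycolic acids and is routinely extracted with TRIzol. Her gel and controls give no reason for concern. She should keep these preparations and run the RT-qPCR as planned.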